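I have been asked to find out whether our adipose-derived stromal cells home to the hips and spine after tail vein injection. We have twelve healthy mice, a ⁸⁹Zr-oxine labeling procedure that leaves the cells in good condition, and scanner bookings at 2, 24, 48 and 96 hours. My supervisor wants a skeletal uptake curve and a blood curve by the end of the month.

Many of these cells will die, and their zirconium will circulate and settle in bone, imitating homing. A killed-cell control would only show me that problem. I need the metal excreted, so I'll seek approval for deferoxamine, 50 mg/kg intramuscularly, 30 minutes before injection and then three times daily through 96 hours. Starting later would leave deposits that I could hardly remove. I'll keep an unchelated group to estimate the removable background, and I'll expect some to remain. Live cells apparently keep their label, but the evidence is thin, so I'll compare retention in chelator and buffer.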